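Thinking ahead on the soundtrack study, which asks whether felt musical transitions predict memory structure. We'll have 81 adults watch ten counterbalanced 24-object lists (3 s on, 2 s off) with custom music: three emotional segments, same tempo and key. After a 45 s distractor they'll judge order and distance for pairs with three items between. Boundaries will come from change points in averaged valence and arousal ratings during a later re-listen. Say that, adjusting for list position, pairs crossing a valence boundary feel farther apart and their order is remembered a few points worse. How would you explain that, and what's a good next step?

Music provides a running context to which each object gets attached. Objects sharing that context are easier to link in sequence, whereas a shift starts a new event, weakening links across the divide and making the two sides seem farther apart. Your pairs are all 20 seconds apart and you've adjusted for position, so I'd explain the result as event segmentation.

I do wonder about the sound itself. Tempo and key are fixed, but harmony, timbre or loudness must change to move the feeling, and perceptual changes can also divide memory. That would matter if you claimed that valence acts independently of acoustics. Your question is whether felt transitions predict memory structure, and the result would say that they do, since changing the sound is how music produces those transitions.

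Next I'd go after the mechanism. Have separate listeners mark purely musical changes, extract acoustic change from the audio, and see whether valence adds predictive power. Then compose equally noticeable transitions with and without a valence shift, and compare their effects on distance and order.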